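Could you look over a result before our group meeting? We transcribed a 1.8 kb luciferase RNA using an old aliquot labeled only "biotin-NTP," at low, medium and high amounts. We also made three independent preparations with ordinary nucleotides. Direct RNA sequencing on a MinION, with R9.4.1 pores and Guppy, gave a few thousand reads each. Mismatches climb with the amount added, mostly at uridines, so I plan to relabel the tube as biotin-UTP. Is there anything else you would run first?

Please hold off on relabeling, because biotin-CTP can give that pattern too. Your pore and caller already struggle most with uridine, and errors there can grow fastest even when cytidine carries the label. Your existing reads allow a better test.

First, compute mismatches / (matches + mismatches) for every position in every sample. Use disagreement among the ordinary preparations to choose a coverage floor and a noise threshold.

Next comes the step that matters most. Subtract each position's own average control rate from its high-dose rate, and sort the results. Tally the reference bases in the top and bottom 5%, roughly 90 positions apiece. If C is enriched at the top against both the bottom and the full transcript, favor CTP, whatever the totals say. Repeat with 2% and 10%, and confirm that comparing controls alone produces no enrichment.

For support, look for rising indels and substantially longer dwell in five-base windows centered on your candidate. The approach has had little testing across templates, so run a transcript made with fresh, known biotin-CTP before you write on the tube.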